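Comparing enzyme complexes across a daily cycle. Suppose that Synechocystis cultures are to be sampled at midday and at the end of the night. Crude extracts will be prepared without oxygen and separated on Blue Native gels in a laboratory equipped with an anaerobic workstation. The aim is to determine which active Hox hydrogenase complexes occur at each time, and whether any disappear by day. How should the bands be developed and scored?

Activity bands arise where hydrogenase uses H2 to reduce a viologen to its colored form. The pattern therefore reflects the stain as well as the sample. A prominent Hox band near 210 kDa appears under 100% H2 but is absent with benzyl viologen in typical workstation gas, probably because hydrogen is too scarce. Bands near 165 and 140 kDa still appear, so the gel can look deceptively complete.

Run each extract in three equally loaded lanes on an anoxic gel with 1 mM DTT, and separate the lanes. Stain one with 1 mM methyl viologen and one with 1 mM benzyl viologen, both under 100% H2 in sealed vessels flushed at a safely vented station. The latter also shows several faint bands.

Stain the third with 1 mM benzyl viologen in workstation gas for the same time. Leave it longer, then transfer it to pure hydrogen. Bands that catch up were slow, whereas those appearing only after transfer needed richer gas. Score the midday and night samples from the pure hydrogen stains.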